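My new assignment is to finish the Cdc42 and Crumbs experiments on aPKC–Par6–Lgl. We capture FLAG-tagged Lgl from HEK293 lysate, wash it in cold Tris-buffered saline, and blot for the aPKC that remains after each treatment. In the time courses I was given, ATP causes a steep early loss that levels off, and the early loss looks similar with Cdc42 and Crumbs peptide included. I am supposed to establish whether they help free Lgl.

A kinase stalled after phosphate transfer holds ADP, which washing can remove without separating the proteins. My steep drop may therefore reflect empty aPKC taking up ATP and skipping the regulated exchange. I will preincubate half the beads with 10 µM ADP and 10 mM MgCl₂, long enough that ATP-only release bottoms out. Without washing again, I will give both halves buffer, 100 µM ATP, active Cdc42 plus Crumbs, or everything together. If loaded beads need everything for rapid release, the regulators matter, though faster ADP exchange remains an inference until I measure it.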